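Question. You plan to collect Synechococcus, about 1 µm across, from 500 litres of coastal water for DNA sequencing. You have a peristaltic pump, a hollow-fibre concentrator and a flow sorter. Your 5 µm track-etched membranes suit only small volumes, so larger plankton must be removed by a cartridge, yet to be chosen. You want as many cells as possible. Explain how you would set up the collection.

Model answer. The familiar worry is that handling alters gene expression, but this study reads DNA, so shifts in transcripts do not matter.

The important feature is that part of the sample will be held back and thrown away. Whenever removal depends on properties that the target also has, such as position or a tendency to stick, the total falls and the remainder may be unrepresentative. Trimming a retina for microscopy does this: the sparse edge is lost, lowering the cell count and raising the apparent density.

Here the cartridge does the trimming. One chosen merely because its rating comfortably exceeds the cell diameter could waste much of the harvest. Whether it would also favour some lineages is unknown.

Ratings do not transfer from membranes to cartridges. Even at 20 µm, and even with pleats, recovery can be only 55–65%, probably because cells lodge within the fibrous material. I would begin with 35 µm pleated polypropylene, which can match the membrane's recovery of over 90%, though few products have been tested. I would pump diluted culture through the complete rig in replicate with each prefilter, counting by flow cytometry. Recovery is output concentration times output volume, divided by the same product for the input. I would accept a cartridge-to-membrane ratio near one, confirm it with 500 litres of natural water, and sort out the extra plankton afterwards.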